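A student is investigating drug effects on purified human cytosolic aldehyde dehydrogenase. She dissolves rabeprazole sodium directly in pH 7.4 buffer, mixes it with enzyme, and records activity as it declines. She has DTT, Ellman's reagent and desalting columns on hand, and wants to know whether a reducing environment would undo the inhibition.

Question 1. Why can she not predict recovery from the drug's action in the stomach?

There, acid activation leads to a reducible disulfide. Without acid, omeprazole-type drugs can form cysteine adducts that withstand DTT, probably thioethers at benzimidazole C2. Support for that structure is indirect, and its generality is unknown, so she must test her own enzyme.

Question 2. Suppose she adds 5 mM DTT at half activity, and activity holds steady while a DTT-free sample keeps falling. Has she reversed anything?

She has not. DTT has quenched the remaining drug and spared the unmodified enzyme. Reversal would lift activity above its level at the moment of addition. She should repeat the addition earlier and later in the decline.

Question 3. How can she distinguish a persistent adduct from damage left after its removal?

She should count thiols before and after 15 minutes with DTT, centrifuging, desalting and remeasuring protein before using Ellman's reagent in SDS. Restored thiols without activity suggest damage. If neither returns, a resistant adduct is likely, especially if reduction in denaturant also fails.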